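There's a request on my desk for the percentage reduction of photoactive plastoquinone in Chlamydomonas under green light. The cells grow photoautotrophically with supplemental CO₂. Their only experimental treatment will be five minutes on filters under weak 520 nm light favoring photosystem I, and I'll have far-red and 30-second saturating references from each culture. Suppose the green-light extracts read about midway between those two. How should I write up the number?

I should use the standard two-reference calculation and report what it gives. For every extract I'll take F as plastoquinol divided by the sum of plastoquinol and oxidized plastoquinone. Then I'll work out 100 × (F − F_ox)/(F_red − F_ox), with that culture's far-red fraction as F_ox and its saturating fraction as F_red. A midway reading comes to about 50%.

When would I have to think harder? It would be when a treatment could drive reduction past the saturating sample. Weak white light favoring photosystem II does that in a CO₂-supplemented strain on filters: after five minutes, some two-thirds of the total is reduced, compared with around half for the reference. With such a lamp in the design, I'd want a side-by-side test on divided cultures.

But my one lamp favors photosystem I, which draws electrons out of the pool, and a reading halfway between the references is comfortably covered by them. I have no reason to add filters or rearrange the report. I'll send the mean percentage, its spread across cultures and the reference conditions.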